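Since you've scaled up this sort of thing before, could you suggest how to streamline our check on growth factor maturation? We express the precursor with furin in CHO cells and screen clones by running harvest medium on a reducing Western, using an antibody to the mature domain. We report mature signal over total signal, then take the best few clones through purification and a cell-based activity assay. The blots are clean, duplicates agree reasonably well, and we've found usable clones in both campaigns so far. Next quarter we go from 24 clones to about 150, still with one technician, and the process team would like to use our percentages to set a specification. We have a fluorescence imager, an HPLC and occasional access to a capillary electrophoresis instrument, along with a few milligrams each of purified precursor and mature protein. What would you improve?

I'd keep the Western for ranking clones and develop an HPLC method for the specification. Precursor and mature protein can give very different signals per molecule, even when both are denatured and carry the whole epitope, so your percentages may be reproducible without being accurate.

First, mix your purified proteins in spent parental CHO medium at 0, 25, 50, 75, 90 and 100 mole percent mature. Blot them with a fluorescent secondary at several dilutions to establish bias and linear range, then freeze single-use aliquots as controls for every gel. Call the mature-to-precursor signal ratio in the 50% mixture k. Unless k is 1 within error, correct your signals: percent mature = 100 × mature/(mature + k × precursor). Check that this recovers the other mixtures.

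Grow the 150 clones in deep-well plates, harvest on the same day and record viability, since lysis releases unprocessed precursor. Run each once, which takes about eight 26-well gels, and repeat only the top 20. Rank on mature yield as well as percentage, because poor producers can look best processed. Take about five into purification and activity testing.

For the specification, try reversed-phase HPLC on a wide-pore C4 column with an acetonitrile gradient in 0.1% TFA. Use your standards to establish resolution, precision, precursor quantitation limit and recovery through any cleanup. Reducing CE-SDS makes a good cross-check, or a fallback if the peaks overlap.

Give the process team the current percentages as ranking scores only, and set limits from HPLC of representative production batches and the potency of mixtures spiked with precursor.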